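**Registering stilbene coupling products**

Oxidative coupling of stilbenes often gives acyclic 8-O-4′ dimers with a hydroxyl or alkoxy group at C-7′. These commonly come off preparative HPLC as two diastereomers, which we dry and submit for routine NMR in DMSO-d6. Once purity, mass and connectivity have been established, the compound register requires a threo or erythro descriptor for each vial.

1. Leave J(7′,8′) in DMSO and ROE out of the decision. Despite the familiar neolignan rule, both isomers look alike by these measures, whether they are alcohols or ethers.
2. Collect both carbon spectra with the same solvent, temperature and settings. A solvent change can move signals more than configuration does.
3. Establish which peak is C-7′ and which is C-8′ by HSQC and HMBC, because etherification reverses their order.
4. Make the working assignment from these peaks. Both lie about 0.5–1 ppm higher in threo. Use only partners sharing a C-7′ substituent, since substitution also moves them.
5. Repeat at least one pair in acetone-d6, because the carbon margin is slim. Choose alcohols, as ethers remain untested. Look for about 7.0 Hz in threo and 5.8 Hz in erythro, reading H-8′ to avoid hydroxyl splitting.
6. Flag lone isomers and conflicting results as tentative, because the supporting evidence is limited.
7. Validate with a known pair before extending this procedure to other skeletons, whose shifts may behave differently.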